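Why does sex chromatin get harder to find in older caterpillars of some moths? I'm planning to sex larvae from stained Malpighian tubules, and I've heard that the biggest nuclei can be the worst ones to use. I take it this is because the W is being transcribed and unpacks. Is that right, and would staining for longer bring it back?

Most people would reach for more stain, but even well-stained female nuclei can look male. In Lobesia botrana, the body is distinct in third instars, tiny or sometimes unseen in fifths, and fragmented in adults. Transcription might stop the W copies from gathering, though that is a hypothesis, and an apparently empty nucleus may just hold a speck you missed. Relatives vary, so unless your species is known to keep a large body, check late-stage calls blind against gonad-sexed larvae before trusting them. For your project, start with third instars and independently sexed controls of that age.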